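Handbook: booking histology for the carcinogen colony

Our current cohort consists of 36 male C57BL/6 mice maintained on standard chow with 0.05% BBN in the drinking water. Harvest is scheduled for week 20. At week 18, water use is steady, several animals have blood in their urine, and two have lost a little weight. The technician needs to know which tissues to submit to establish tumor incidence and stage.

1. Read the strain and sex on the cage cards, because together they predict the tumor site. In BALB/c females on this regimen, wasting usually points to carcinoma of the renal pelvis or ureter, which bladder sections miss. These are C57BL/6 males, the standard bladder model, so the routine submission is appropriate.

2. Keep the week 20 booking. Hematuria at this stage fits developing bladder tumors. Check the two lighter mice daily, and euthanize any animal that reaches the approved humane limits.

3. Inflate each bladder with formalin, fix it, and bisect it for embedding. Gentle distension flattens folds that could mimic thickened urothelium.

4. Look over the other organs as at any necropsy, and submit anything abnormal. Serial sections of healthy-looking ureters are unnecessary, since primary tumors are not expected there.

5. Request H&E sections at several bladder levels, because invasion can be focal, and record the deepest invasion for each mouse.

6. Divide mice with bladder carcinoma by mice examined. List early removals and unexamined deaths so that the denominator is clear.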